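A plaque assay is meant to count parasites that survive a drug, by the holes they clear in a sheet of cells. But some Toxoplasma mutants survive while growing so slowly that their holes take about twelve days to show, instead of the usual week. Any test that needs a visible performance by a set date can miss the capable but unhurried.

Addiction research offers a similar problem.

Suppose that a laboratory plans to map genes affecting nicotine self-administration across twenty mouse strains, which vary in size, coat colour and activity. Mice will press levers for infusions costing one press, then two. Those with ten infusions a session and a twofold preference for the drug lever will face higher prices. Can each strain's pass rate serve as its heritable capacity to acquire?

That rate comes from one early inspection, so it blends whether with when. Lever preference is the visible hole, and strains that develop it late would score too low. The map might then credit genes for learning speed with controlling reinforcement.

Some rats take plenty of nicotine but choose the correct lever only when prices rise, probably because haphazard pressing was enough before. Whether mice do so needs testing before any mapping.

The laboratory should run saline controls alongside each strain, and replace ten with the upper 95% confidence limit of their mean infusions. Mice above that limit should face the higher prices even without a preference, and count as late acquirers if they reach twofold over a predefined window. Comparing early and final pass rates should reveal whether the strain ranking depends on delay.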